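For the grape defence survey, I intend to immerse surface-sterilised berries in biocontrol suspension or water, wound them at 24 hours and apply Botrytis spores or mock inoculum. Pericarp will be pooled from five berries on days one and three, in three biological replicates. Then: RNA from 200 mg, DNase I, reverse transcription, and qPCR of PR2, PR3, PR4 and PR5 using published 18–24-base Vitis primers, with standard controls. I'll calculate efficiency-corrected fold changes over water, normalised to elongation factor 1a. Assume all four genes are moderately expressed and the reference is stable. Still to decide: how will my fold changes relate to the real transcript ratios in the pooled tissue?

I first want to know whether anything runs short. Berry pericarp is watery, but 200 mg should give roughly 2–10 µg of RNA, against about 0.5 µg needed for reverse transcription. With around 10 ng of RNA equivalent per well, a moderately expressed gene supplies perhaps thousands of templates, so sampling noise is only a few percent. Primers at roughly 200 nM amount to some trillions of molecules per well and remain in excess at threshold. Even a hundredfold induction moves Cq by only about seven cycles, say from 25 to 18, which is comfortably measurable.

Could Botrytis RNA distort things by day three? If it made up half the extract, it would delay both the grape target and the grape reference by one cycle, which cancels. To bias the ratio twofold, fungal EF1a would have to give as much product as the grape transcript. The gene is conserved, but that requires both Vitis primers to bind well, including at their 3′ ends, which I think unlikely and can check on fungal cDNA.

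I also wonder about tannins and polysaccharides. General losses affect target and reference together, and a twofold error would need a full cycle of differential inhibition. That is unlikely with clean, diluted cDNA giving a linear dilution series.

I therefore expect my fold changes to track the real transcript ratios in the pooled pericarp, in both direction and approximate size. Technical error should be roughly 20–30%, so a true fourfold induction should read as about three- to fivefold.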